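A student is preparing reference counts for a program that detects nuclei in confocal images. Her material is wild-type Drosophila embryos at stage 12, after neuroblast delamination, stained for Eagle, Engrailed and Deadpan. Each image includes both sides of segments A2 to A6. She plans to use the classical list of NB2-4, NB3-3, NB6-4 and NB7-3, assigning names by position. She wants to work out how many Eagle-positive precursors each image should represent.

First establish which segments and genotype were imaged, because these determine which precursors formed. Eagle staining reveals a subset of the array in each hemisegment, so the expected total is the sum of those subsets.

A wild-type abdominal hemisegment contributes the four classical cells, provided that the NB6-4 glioblast is counted. A thoracic hemisegment contributes five. Its additional cell, provisionally called NB3-4 on still limited evidence, expresses Msh and occupies the place expected of NB3-3. There, the classical list runs one short, and Msh staining is needed to recognise NB3-3 as the negative cell just lateral to the extra one.

For t thoracic and a abdominal hemisegments, excluding the terminal region, it follows that:

Expected precursors = 5t + 4a.

These images contain A2 to A6, so t is zero. The extra cell can also form in A1 without Ubx, and through most of the abdomen without both Ubx and abd-A, but these embryos are wild type. The student's plan is therefore correct, and her three stains are sufficient.

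1. Count the hemisegments. Five segments with two sides each give a = 10, and hence forty precursors.
2. Find the Eagle-positive cells in each hemisegment, using Deadpan to help distinguish neuroblasts from their progeny.
3. Assign the posterior, Engrailed-positive cells to NB6-4 and NB7-3 using the map.
4. Name the two remaining neuroblasts by position. NB3-3 lies in row three, column three, and NB2-4 lies anterolateral to it.
5. State the counting convention. Including the NB6-4 glioblast gives forty per image, while excluding it gives thirty.
6. Inspect departures from the expectation for merged nuclei, faint cells or progeny counted by mistake, and record what is actually visible.

She can then use those hand-checked annotations as the reference for her program.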